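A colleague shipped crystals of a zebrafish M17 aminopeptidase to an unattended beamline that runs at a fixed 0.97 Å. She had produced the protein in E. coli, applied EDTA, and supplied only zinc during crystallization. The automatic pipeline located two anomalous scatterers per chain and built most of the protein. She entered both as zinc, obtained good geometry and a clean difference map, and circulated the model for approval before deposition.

Anomalous peaks arise from atoms that absorb the incident X-rays, and at 0.97 Å both zinc and manganese absorb appreciably. The pipeline has therefore located the metals without identifying them. Her clean map adds little, because a higher B-factor can hide zinc's five extra electrons. Nor is the recipe decisive, since manganese acquired in E. coli can persist at both sites through that treatment. There is too little evidence to say how likely this is.

Before approving, I would request time on a tunable beamline. She should back-soak a crystal and inspect its fluorescence for manganese (5.90 keV) and zinc (8.64 keV). She should then bracket the zinc edge with 0.98 and 1.305 Å datasets from that crystal, preserving Friedel differences. Both anomalous maps need model phases, identical resolution limits, and sulfur calibration where possible. A peak that collapses to a fifth at 1.305 Å supports zinc. One that grows by roughly half, together with manganese emission, supports manganese.

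Without further beamtime, she should compare metal and sulfur peaks, request elemental analysis, and call the assignment provisional.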